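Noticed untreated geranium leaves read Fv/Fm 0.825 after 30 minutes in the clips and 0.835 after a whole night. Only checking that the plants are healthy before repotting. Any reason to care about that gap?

No, both readings say that your geraniums are fine, so go ahead and repot. Healthy leaves typically give about 0.79 to 0.84, and yours are near the top of that range.

A rise of 0.01 overnight is expected. Thirty minutes in the clips relaxes most of the protective quenching, while a whole night lets the last slow component fade and allows a little routine repair. The gap is also about what you could get by moving the clip to another spot. Thirty minutes is plenty for a health check, and you only need to keep the dark period and time of day consistent if you want to compare readings later. I would look closer only if several leaves stayed below about 0.75 after a night in the dark.

Fv/Fm can stay normal during early root trouble or mild drought, so the root ball will tell you more once the plants are out of their pots. Look for firm, pale roots, and trim any that are brown and mushy. Go up just one pot size with a free-draining mix, water them in, and keep them out of harsh sun for a few days. After that, let the top couple of centimetres dry before watering again, since soggy compost is the main risk to a freshly potted geranium.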